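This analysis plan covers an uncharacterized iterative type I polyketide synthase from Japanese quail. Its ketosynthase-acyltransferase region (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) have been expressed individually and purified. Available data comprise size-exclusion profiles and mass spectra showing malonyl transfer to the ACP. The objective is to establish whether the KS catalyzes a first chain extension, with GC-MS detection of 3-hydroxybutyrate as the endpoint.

Each product molecule requires carrier loading, productive contact with a primed KS, and reduction. An excised ACP can pass the first stage and fail afterward, making an active KS look dead. The initial experiment will therefore have two arms, one with quail ACP and one with free-standing *E. coli* ACP. Support for this precaution is limited to one other avian enzyme.

Once priming and loading are verified, both arms will contain 100 µM holo carrier, KS-AT and KR at 5 µM each, acetyl-CoA and malonyl-CoA at 50 µM each, and 4 mM NADPH. Three-hour, room-temperature reactions at pH 7.5 will undergo hydrolysis (0.35 M KOH, 65 °C, 20 minutes), acidification, extraction and silylation. A positive peak must match the standard and be suppressed by cerulenin and by mutation of the catalytic cysteine.

Either arm can establish condensation. Success confined to the bacterial arm will implicate the excised carrier. Failure in both will be recorded as inconclusive, prompting KR checks on each acetoacetyl-ACP and an assay of intact synthase, in case the KS fragment is defective.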